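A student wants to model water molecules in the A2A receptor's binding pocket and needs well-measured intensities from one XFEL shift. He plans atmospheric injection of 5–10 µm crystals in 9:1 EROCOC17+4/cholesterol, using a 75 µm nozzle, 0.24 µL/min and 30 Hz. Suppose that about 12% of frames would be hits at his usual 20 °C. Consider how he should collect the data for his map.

1. What does his usual temperature cost?

He loses nearly half the indexed patterns obtainable at 4 °C, even though a larger share of warm hits index.

2. Would cooling make his map twice as good?

No. Reflection measurements grow by roughly a third, and resolution is unchanged. The wider stream probably adds some patterns, while many may come from the stream staying in the beam.

3. What should he do?

He should judge sufficiency by merging statistics and collect with the injector insulated and held at 4 °C.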